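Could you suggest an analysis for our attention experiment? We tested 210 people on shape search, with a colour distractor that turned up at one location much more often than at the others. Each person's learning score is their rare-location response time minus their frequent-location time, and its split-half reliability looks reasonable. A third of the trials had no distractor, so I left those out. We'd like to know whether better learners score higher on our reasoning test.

Put those trials back. Your score partly reflects how strongly distractors grab someone, since greater capture leaves more to suppress. Measure capture as rare-location minus no-distractor time, using different rare-location trials for the two scores. Correlate learning with reasoning, then repeat while controlling for capture. If the association vanishes, you cannot distinguish learning from distractibility.

Your reliability may also depend on a few extreme participants. Plot odd-trial against even-trial scores, flag squared minimum covariance determinant distances exceeding 13.8, and report reliability and correlations with and without them. Claim a learning link only if it passes both tests.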